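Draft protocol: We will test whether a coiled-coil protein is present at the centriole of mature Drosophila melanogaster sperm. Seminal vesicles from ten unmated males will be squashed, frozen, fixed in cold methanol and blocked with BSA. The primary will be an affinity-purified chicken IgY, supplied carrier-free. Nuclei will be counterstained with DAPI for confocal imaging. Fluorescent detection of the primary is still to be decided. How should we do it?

Comments: The open step could add a second antibody, which would bring binding properties of its own. Any structure that holds such a reagent directly looks just like one that holds the target, so what the reagent is made of matters as well as what it recognizes.

The routine choice would be goat or donkey anti-chicken, and both are mammalian IgG. Most goat and donkey IgG conjugates label the centriolar region of these sperm with no primary at all, by an unknown mechanism. Your protein could therefore appear centriolar wherever it really lies.

Keep whole mammalian IgG out. On limited evidence, chicken IgY and alpaca VHH conjugates spare this region, so use an anti-IgY VHH if available, or label the primary as follows. Direct labeling should be clean, though that is an inference, and it will be dimmer.

1. React the IgY at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour, then desalt.
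2. Stain the squashes overnight at 4 °C.
3. Give three five-minute washes in PBS with 0.1% Triton X-100, then three in PBS.
4. In parallel, stain with nonimmune IgY matched for dye load and concentration. Use mature sperm, since earlier stages can be misleadingly clean, and choose a dilution that leaves the nuclear base blank in this control.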